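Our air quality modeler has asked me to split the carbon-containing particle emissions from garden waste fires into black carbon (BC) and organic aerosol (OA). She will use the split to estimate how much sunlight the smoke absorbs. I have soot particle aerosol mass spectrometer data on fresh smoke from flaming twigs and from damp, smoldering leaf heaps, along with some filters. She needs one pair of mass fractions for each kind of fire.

I must limit BC to C₁⁺–C₄⁺ before calculating anything for her. With smoldering leaves, the laser probably turns organics into char, and including all clusters could hand her model roughly ten times too much BC absorption. C₅⁺ contributes most to that surplus, so even the common C₁⁺–C₅⁺ convention would mislead her. Subtracting laser-off spectra would leave the surplus intact.

After fitting through C₂₅⁺, I will tie C₁⁺ to C₃⁺ by our calibrant's ratio. My BC is then the nitrate-equivalent four-ion total divided by both collection efficiency and a matching four-ion relative ionization efficiency. Using OA from the same laser-on windows gives r = BC/OA. Her fractions are r/(1 + r) for BC and 1/(1 + r) for OA, with twigs treated identically.

There is not much validation behind this yet. I will see whether the discarded clusters approach nine tenths of the signal for leaves, and check r for both fires against thermal-optical elemental carbon over 1.8 times organic carbon, corrected for adsorbed vapor. I should tell her that this checks the split but leaves absolute emissions unverified.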